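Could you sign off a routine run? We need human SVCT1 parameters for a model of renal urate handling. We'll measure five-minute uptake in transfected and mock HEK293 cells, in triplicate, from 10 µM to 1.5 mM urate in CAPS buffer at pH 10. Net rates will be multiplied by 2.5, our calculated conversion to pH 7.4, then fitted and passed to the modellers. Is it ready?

One step carries data from one condition to another by calculation alone. A conversion like that is only as good as its premises, typically that rate follows the abundance of a single protonation state and that the system suffers away from neutral pH. When the supposed loss doesn't occur, correcting for it creates activity that was never there.

Your 2.5 presumably restores what the dianion and alkaline stress are thought to remove. It would hand the modellers a clearance more than twice too high, exaggerating SVCT1's contribution in the kidney.

Over five minutes in these cells, SVCT1 urate uptake is approximately equal at the two pH values. Small differences haven't been excluded, and there is no established explanation. Keep the alkaline series, which gets your urate dissolved, but delete the multiplier.

Beforehand, measure mock-subtracted clearance of 10 µM tracer at pH 7.4 and 10, with sodium matched and uptake linear in time. Proceed if the ratio is close to one and the cells stay intact. Tell the modellers that agreement supports only a similar Vmax/Km, and that a Km around 1.5 mM will be loosely determined. Then send them the unscaled constants, marked as measured at pH 10.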